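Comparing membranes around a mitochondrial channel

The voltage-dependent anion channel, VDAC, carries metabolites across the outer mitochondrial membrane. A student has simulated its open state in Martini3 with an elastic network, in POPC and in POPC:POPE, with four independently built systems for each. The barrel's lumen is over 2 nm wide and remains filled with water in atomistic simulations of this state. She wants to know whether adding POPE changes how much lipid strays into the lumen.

Such a comparison can mislead when the real pore dewets. A Martini3 protein held by an elastic network may keep its water, and both lipid entry and its sensitivity to composition may then reflect the wrong state. Those pores need an additional set of runs with water excluded.

Open VDAC, however, stays full of water at atomistic resolution. The normally solvated systems already represent the state of interest, and the student can analyse them as they stand.

She should align the trajectories on the barrel, discard equilibration and define one counting cylinder within the lumen for both membranes. In each frame, she counts water, headgroup beads, tail beads and distinct lipid molecules. After tens of microseconds per membrane, she averages within each replica and reports the difference between membranes, with uncertainty taken from the spread of replica means.

Multiplying lipid beads by about four gives an approximate number of heavy atoms. If she finds a few headgroups near the rim, she should describe them as visits, since they would not establish block.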